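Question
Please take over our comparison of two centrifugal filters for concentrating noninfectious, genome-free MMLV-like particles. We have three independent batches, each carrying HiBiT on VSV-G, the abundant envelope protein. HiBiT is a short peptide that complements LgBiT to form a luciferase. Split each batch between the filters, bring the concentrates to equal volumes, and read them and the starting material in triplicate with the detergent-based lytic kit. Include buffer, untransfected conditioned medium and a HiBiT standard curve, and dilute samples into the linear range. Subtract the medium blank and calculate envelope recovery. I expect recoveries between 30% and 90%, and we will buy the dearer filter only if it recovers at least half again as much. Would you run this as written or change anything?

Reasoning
The comparison depends on light being proportional to recovered envelope in both dilute medium and concentrate, so that is where I looked for trouble.

A tag on a scarce particle component could sit close to background, where the blank would dominate the answer. Yours is on abundant VSV-G, and HiBiT detection is very sensitive, so even 30% recovery should be well clear of it. Too much signal is likelier, and you already dilute into the linear range. The filters will also concentrate medium proteins that might affect the luciferase, but that same dilution should make their contribution small. Detergent removes any question of which side of the membrane the tag faces. A peptide standard may not shine exactly like the fusion protein, but that factor cancels when output is divided by input.

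The more serious question is whether envelope stands in for particles. I know that VSV-G can leave cells in vesicles without Gag, and some can be shed in soluble form, neither of which your blank would remove. Vesicles of roughly viral size should be retained and lost much as particles are, however, and both filters receive the same mixture. Soluble tag could skew the result if it were plentiful and the membranes passed it differently. That is a risk, but nothing you describe suggests a fraction large enough to create a 1.5-fold advantage. You are also calling the result envelope recovery, which is what the assay measures, and you have no infectivity to preserve.

Finally, can the design resolve your buying threshold? Splitting each batch cancels differences in production, equal final volumes make the concentrates directly comparable, and reading error should be far below 50%. Three paired batches ought to reveal a consistent advantage of that size. If the cheaper filter recovers more than about two thirds, the dearer one cannot qualify, which is a perfectly useful answer.

I am reasonably confident this will support the purchase decision, and I would run it as written.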